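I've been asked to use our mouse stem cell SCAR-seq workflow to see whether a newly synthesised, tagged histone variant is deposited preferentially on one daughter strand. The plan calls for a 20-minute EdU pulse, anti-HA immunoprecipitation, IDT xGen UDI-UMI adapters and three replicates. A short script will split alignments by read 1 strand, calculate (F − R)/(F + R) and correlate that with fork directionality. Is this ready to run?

The output is a plus or a minus, and its meaning is inherited from a convention that nothing in the plan tests. If a readout is wired backwards, a correlation with an outside reference stays just as strong and merely changes sign. With an unknown sample, I'd have no way to tell that from biology.

Fork directionality tells me where the forks go, but it can't tell me which strand my reads represent. The script assumes the nascent one, whereas the adapters we've chosen reportedly give its complement. A variant deposited on the lagging strand would go into my report as leading. I couldn't have deduced that from a drawing of a Y-adapter, and I know of no explanation or direct adapter comparison, so I shouldn't take the correction on trust either.

The plan needs two changes before it runs. I'll rewrite the score as (R − F)/(R + F), checking that the plotting code doesn't flip it again. I'll also grow MCM2-2A cells and take their H4K20me2 through the same ligation and script. Those parental histones strongly prefer the leading strand, so the curve should lie below zero left of initiation zones and above zero to the right. If it lies the other way, I'll reverse the sign before assigning the variant to a strand.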